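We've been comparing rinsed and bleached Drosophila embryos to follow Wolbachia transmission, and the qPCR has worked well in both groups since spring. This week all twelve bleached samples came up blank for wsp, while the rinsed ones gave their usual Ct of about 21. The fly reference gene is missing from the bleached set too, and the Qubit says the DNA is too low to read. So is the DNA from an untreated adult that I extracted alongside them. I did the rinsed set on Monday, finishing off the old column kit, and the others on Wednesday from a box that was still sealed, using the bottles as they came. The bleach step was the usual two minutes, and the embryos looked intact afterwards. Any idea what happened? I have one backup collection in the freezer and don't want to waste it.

Most likely the ethanol was never added to the new kit's wash buffers. They usually ship as concentrates, and used neat they strip DNA off the column. Your untreated adult failed too, which points to the extraction and clears the bleach.

Keep the backup frozen while you do the following:

1. Check the wash bottle labels, add the stated volume of 96 to 100% ethanol, and mark the lids. Since you've used some concentrate, scale the ethanol to what remains. Check whether the binding step needs alcohol too.
2. Look for precipitate in the lysis and binding buffers, warming to dissolve it, and see whether the proteinase K needed reconstituting.
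3. Extract two or three spare infected adults with the corrected kit, then run the Qubit and both qPCRs. Normal yields and Cts mean you're ready.
4. If that fails, pass some of Monday's DNA through a column, following the binding and wash steps. Losing it implicates the columns or buffers, so get another lot or use a salting-out prep. Recovering it points to lysis.

Once the adults work, extract half the backup alongside another adult control. Record Wednesday's twelve as failed extractions rather than Wolbachia negatives. Their DNA probably left in the wash waste, so re-eluting is unlikely to rescue them.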